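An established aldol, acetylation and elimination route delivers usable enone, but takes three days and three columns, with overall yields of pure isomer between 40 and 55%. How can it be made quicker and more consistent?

Carry the aldol and acetate forward crude and run one column at the end. The diastereomers can usually be eliminated together, so separating them wastes material, and silica can cause retro-aldol cleavage.

First, run one batch with an NMR internal standard at each stage to locate the variation. The aldol is the likeliest source. Titrate the base, dry both partners by toluene evaporation if involatile, use fresh aldehyde, and hold a lithium aldol below −70 °C internally from aldehyde addition through an acetic acid quench.

After extraction, acetylate in dichloromethane with acetic anhydride (1.5 equivalents), triethylamine (2) and DMAP (0.1). Once the alcohol is gone, add DBU (4 to 5 equivalents) to the same flask, since some is consumed by the acid present. Try this on 50 mg first. If it stalls, wash the acetate and eliminate in toluene at 40 to 60 °C. Either version should fit into a day and a half.

If elimination is the bottleneck, mesyl chloride and triethylamine at 0 °C, followed by DBU, is usually faster. Martin sulfurane is better for a base-sensitive product.

If the crude yield is steady but the isolated yield varies, compare crude E/Z ratios. If they vary, check the enolization temperature. With LiTMP and complex ethyl ketones, enolizing above −30 °C can give more Z after elimination, so warm no further than −50 °C. If the ratio is steady, the loss is in isomer separation. Use a shallow gradient and exclude light. You can test whether DBU equilibrates the pooled mixed fractions toward your isomer, but don't count on it.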